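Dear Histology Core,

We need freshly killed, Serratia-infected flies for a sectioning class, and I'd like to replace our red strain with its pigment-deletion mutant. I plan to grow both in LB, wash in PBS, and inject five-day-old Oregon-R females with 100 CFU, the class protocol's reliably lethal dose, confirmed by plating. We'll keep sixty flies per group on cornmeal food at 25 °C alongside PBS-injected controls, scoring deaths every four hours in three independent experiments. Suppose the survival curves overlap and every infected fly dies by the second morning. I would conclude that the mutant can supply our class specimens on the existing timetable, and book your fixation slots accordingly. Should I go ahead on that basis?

The substitution depends on whether the mutant delivers dead, infected flies at the same time as the red strain. Deleting pigment production could alter growth in LB or survival during washing, so equal culture densities might not give equal doses. Plating confirms the viable inoculum, which addresses that concern. The deletion could also affect growth inside the fly, but any effect large enough to disrupt the timetable should appear in the survival curves. Injection injury is covered by the PBS controls, where substantial mortality would be obvious.

Freshness deserves attention because Serratia keeps multiplying and digesting tissue after death. Knowing only that every fly was dead by the second morning would leave open the possibility that the mutant killed much earlier, leaving more decayed specimens. Overlapping curves scored every four hours make that unlikely. A smaller shift could go unnoticed, but there would be little reason to expect the interval between death and fixation to differ materially from the one the class already uses.

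The remaining difference is the colour itself. Mutant-infected flies will lack prodigiosin, but the stated requirement is infected material for sectioning, and the pigment would largely dissolve away in the alcohols and clearing agents of routine processing anyway. Bacteria in sections are ordinarily seen by staining, which does not depend on it. Matching survival would not prove identical bacterial loads or tissue damage, but the booking does not rest on either claim.

If the curves overlap as described across the three experiments, go ahead as planned and book the fixation slots. The comparison tests the dose, route, flies and temperature that the class will use, so the risk of the mutant upsetting the existing timetable is low, and the conclusion can be held with good confidence.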